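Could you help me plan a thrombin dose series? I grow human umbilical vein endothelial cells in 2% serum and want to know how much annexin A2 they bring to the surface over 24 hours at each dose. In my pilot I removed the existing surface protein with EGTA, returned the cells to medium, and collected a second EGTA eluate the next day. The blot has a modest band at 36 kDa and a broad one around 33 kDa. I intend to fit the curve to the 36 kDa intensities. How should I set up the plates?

Before fitting a curve, you need to keep the protein intact. Your lower band is probably annexin A2 clipped at its N-terminus, so the 36 kDa signal reflects both delivery and destruction.

Plasmin is the natural suspect, but much of that band can come from a chymotrypsin-like activity, probably supplied by serum, even at 2%. The two appear to cut about five residues apart, giving nearly identical fragments. Block one and the other keeps cutting, so you need two inhibitors together.

1. Strip the cells for 20 minutes at 4°C with 10 mM EGTA in calcium- and magnesium-free Hank's solution.
2. At every dose, including zero, add medium already containing 30 µM chymostatin and 0.66 µM α2-antiplasmin. Add the chymostatin fresh because it is short-lived in water. Cells reportedly tolerate these inhibitors for 24 hours.
3. At zero and top dose, also run each inhibitor alone and neither. Repeat this set on unstripped cells, where plasmin's share tends to be less visible.
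4. Elute with EGTA, resolve 30–36 kDa well, and probe with a C-terminal antibody. Load lysate of stripped cells to mark full length.
5. Inspect band position and sharpness. A fragment that merely shifts or narrows suggests that another protease is still working. Fit your curve only once signal below 36 kDa is very faint.
6. Test your serum and growth supplement with a chromogenic chymotrypsin substrate, taking even low activity seriously.
7. Clear the spent medium at 2,000×g for 5 minutes, pellet membranes at 17,000×g for 30 minutes, and blot the pellet. Plasmin inhibition can increase release of membrane-bound annexin A2, which could distort your curve.

This advice rests on qualitative blots from one endothelial line, and the chymotrypsin-like enzyme is unidentified. Let step 3 confirm it in your cells, and check that thrombin still acts with the inhibitors present.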